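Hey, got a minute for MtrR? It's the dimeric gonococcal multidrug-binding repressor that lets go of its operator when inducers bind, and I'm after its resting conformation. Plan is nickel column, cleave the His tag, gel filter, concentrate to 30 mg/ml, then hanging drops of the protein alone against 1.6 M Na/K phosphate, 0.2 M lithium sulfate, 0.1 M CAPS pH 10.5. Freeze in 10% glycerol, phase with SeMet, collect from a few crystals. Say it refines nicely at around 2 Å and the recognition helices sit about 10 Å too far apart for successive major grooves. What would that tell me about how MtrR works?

TetR-family repressors like MtrR bind inducers in a C-terminal pocket, which stabilizes a shape with the recognition helices wrongly spaced for DNA. In a multidrug sensor, that pocket accepts a range of greasy, often charged molecules. A crystal shows the protein with whatever it picked up from the drop.

That makes me look at your CAPS. It has a cyclohexyl ring and a sulfonate tail, a little like a stripped-down bile salt, and you have it at 100 mM against roughly 1 mM protein. Even a dissociation constant of 10 mM would fill most of the pockets. Splayed helices are also exactly what an inducer would produce.

So you'd know that this conformation can't bind the operator, but you couldn't call it the resting state. It may well be a CAPS-bound, induced form. Empty TetR-family proteins can also crystallize splayed, and pH 10.5 or packing could contribute, so the spacing alone won't distinguish these. More crystals from the same condition won't either.

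At 2 Å, check the pocket's difference map for a ring and a strong sulfonate peak before filling it with waters. Test whether CAPS binds or releases operator DNA at matched pH and salt. For the resting conformation, grow crystals without CAPS, ideally nearer neutral pH, and confirm that the pocket is empty. Comparing that with an operator complex would show you what actually moves.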